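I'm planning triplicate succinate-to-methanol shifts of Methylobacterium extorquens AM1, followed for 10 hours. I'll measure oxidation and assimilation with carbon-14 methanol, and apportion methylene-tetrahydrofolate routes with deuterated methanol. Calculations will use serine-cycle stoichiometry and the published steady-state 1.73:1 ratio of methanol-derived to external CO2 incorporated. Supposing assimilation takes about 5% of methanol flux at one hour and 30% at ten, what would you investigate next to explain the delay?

Let's first check whether the calculation could manufacture the delay. We are borrowing a steady-state CO2 ratio for cells far from steady state. A ratio of 1.73:1 makes about 63% of fixed CO2 methanol-derived. If we fix roughly one CO2 per one or two methylene units, biomass receives about 1.3–1.6 labelled carbons per unit. Even if early cells fixed only unlabelled CO2, our 5% would rise to only about 7–8%. That cannot close the gap to 30%, so the delay survives.

We should be more careful with the deuterium split. Oxidizing deuterated methanol can label NADPH, which can return a second deuterium to carbon that passed through formate. Doubly labelled serine therefore need not mean direct condensation. This could substantially distort the route assignment, but it leaves the carbon-14 result intact.

Now we ask where the carbon waits. We should plot absolute rates to confirm how much assimilation itself rises. If oxidation is already brisk at one hour, the likely restriction lies downstream, either in converting formate to methylene-tetrahydrofolate or in supplying glycine to accept it. Glycine comes from glyoxylate, whose regeneration needs the ethylmalonyl-CoA pathway. Succinate-grown cells must build up that capacity along with the serine cycle, just as their carbon supply for making proteins has dropped.

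So we would next sample densely over the first few hours for excreted formate and formaldehyde, and follow a carbon-13 methanol pulse through serine, glycine, glycerate and the CoA esters. Alongside that, we would assay formate-tetrahydrofolate ligase, serine hydroxymethyltransferase, hydroxypyruvate reductase and crotonyl-CoA carboxylase/reductase. Our leading explanation is that assimilation capacity and acceptor supply lag behind oxidation. A rapid rescue by a small glyoxylate or glycine addition would point to acceptor shortage, while recovery tracking enzyme activity would point to induction. If the enzymes are present early but an intermediate piles up, we would examine regulation of the step that consumes it.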